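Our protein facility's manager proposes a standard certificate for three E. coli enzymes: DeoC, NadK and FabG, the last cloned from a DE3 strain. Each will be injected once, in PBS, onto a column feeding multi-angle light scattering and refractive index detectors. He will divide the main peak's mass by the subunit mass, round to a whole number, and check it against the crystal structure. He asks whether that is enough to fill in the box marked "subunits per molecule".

It is not enough. Light scattering avoids a calibration based on elution position, but it averages whatever leaves the column together. Equal masses of dimer and hexamer in one unresolved peak, for instance, would average to exactly four subunits with no tetramer present.

The risk is real for this panel. Size exclusion merges the coexisting forms of DeoC and NadK. Unreduced DE3 FabG elutes mainly like its crystal tetramer although it is mostly hexamer, and whether that peak is an unresolved mixture has not been settled. I would revise the procedure as follows.

1. Inspect each construct's own sequence for cysteines. The FabG hexamer depends on an intersubunit disulfide that requires Cys167, so a K12 database entry, with Arg167, would hide the warning.
2. Run 10 µg of each enzyme on SDS-PAGE with and without β-mercaptoethanol. Where reduction removes an upper band, do the following measurements with and without DTT. Expect reduced FabG to form dimers and tetramers in a concentration-dependent balance.
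3. Weigh the individual species by native mass spectrometry at several concentrations from 0.15 to 40 µM, and by mass photometry near 100 nM. This is the most important change, because it replaces an average with a list of what is present. Rely on the spectra below about 40 kDa, where mass photometry misses particles.
4. Measure one minute, 30 minutes and a night after dilution to catch assemblies that shift. Unchanging proportions do not by themselves demonstrate a disulfide.
5. Describe linked assemblies as properties of the preparation. The FabG bond may form during purification, so any claim that it is native would first need a fresh purification with free thiols blocked at lysis.

Keep the light scattering value as a peak average. Replace the single box with a table of measured species, giving sequence variant, redox state, buffer and concentration for each.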